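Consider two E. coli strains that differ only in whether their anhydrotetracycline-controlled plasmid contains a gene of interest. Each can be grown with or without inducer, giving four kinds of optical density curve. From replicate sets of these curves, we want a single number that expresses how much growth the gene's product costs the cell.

Each doubling multiplies density by two, so the doublings after induction are D = log2(final OD / OD at induction). Define ΔD = D(induced) − D(uninduced).

Let V be the doublings lost by inducing the vector alone, and P those the protein would cost otherwise healthy cells. Then

ΔD(empty) = −V

ΔD(construct) = −(V + P − I),

where I allows for overlap, since growth already lost cannot be lost again. Subtraction gives

ΔD(construct) − ΔD(empty) = −P + I.

With inducer present from inoculation, V can be substantial, although plasmid-free cells show no loss. The construct's ΔD alone then exaggerates the cost, while the subtraction can understate it. We recover P by making V, and hence I, negligible.

Timing achieves this. Grow at least three cultures per strain to OD600 0.5, split them into 0.2 µg/mL inducer and solvent, and evaluate the subtraction at a prechosen time, such as two hours.

That V vanishes at 0.5 is an empirical assumption with narrow support. Verify that the empty-vector curves superimpose, and otherwise delay or reduce the dose while confirming expression.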